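When you characterize small-molecule aptamers on an organic electrochemical transistor, you might expect temperature to change affinity and signal size, but not sign. In fact, the signal can vanish or reverse within 18 to 37 °C. A single temperature can therefore make you discard a binder or assign the wrong polarity.

This happens with cortisol aptamers hybridized into a DNA-polyacrylamide gel on a PEDOT:PSS transistor in phosphate-buffered saline. Reversal is known from two sequences, and the full pattern from one. With that one, cortisol lowers the on-off amplitude around 20 °C, gives no significant response at 25 to 30 °C, and raises it around 35 °C. At the silent temperatures, the aptamer still binds cortisol in solution. Silence needn't carry over between sequences: the other gives a decrease at 25 °C, turning to a slight increase at 35 °C.

With the first aptamer, the gel's effective capacitance reverses too, with cortisol raising it when cool and lowering it when warm. The ligand-free transistor signal stays similar across temperatures. The likely reason for the reversal is that temperature shifts the unbound aptamer's conformations, so binding compacts the charged DNA layer when cool, extends it when warm, and changes little in between, altering the effective gate potential accordingly. Thickness is inferred electrically, so don't read polarity as proof of a particular shape change.

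Whatever the cause, start by measuring each aptamer at about 21, 25 and 35 °C and at your operating temperature. Record the signed response to one near-saturating dose, beside vehicle-only and nonspecific DNA controls. Immobilization can weaken apparent affinity, so dose well above the solution dissociation constant. The comparison is working if each temperature gives a repeatable result while the controls stay flat. A flip in the controls points to an artifact. Compare signs rather than amplitudes across device batches, and titrate separately at each responsive temperature for apparent affinity.

Where the signal vanishes, run isothermal titration calorimetry at that temperature. A binding curve clearly distinct from the dilution control tells you that the aptamer still binds, although this takes much more sample and reports only on free aptamer.

Reversal isn't established for covalently attached aptamers, other ligands, magnesium-containing buffers, biological fluids, or redox-reporter and field-effect sensors, so run the same check there. Single-temperature characterization is still right for a responsive sensor that always runs at that temperature.

If the sign holds across your operating range, use one polarity. If the signal vanishes or flips, the first thing to try, though unproven as a design strategy, is to choose an aptamer that keeps its sign, or to thermostat the sensor away from the silent range and calibrate it there.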